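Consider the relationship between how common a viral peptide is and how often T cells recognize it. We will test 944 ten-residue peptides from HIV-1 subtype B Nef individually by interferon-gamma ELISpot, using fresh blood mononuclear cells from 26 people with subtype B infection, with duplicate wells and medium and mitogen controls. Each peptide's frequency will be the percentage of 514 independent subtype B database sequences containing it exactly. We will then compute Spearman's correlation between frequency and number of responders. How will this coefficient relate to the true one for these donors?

Spearman's coefficient depends only on ranks, so the database needs to put the peptides in approximately the right order from rare to common. Each frequency is a proportion of 514 independent sequences, and its sampling error follows from the binomial distribution. The standard error is roughly 2.2 percentage points for a peptide present in 50% of viruses, 1.3 points at 10%, and 0.4 points at 1%.

Could 514 sequences be too few to get that order right? The errors would have to be comparable to the overall spread of frequencies. Nef contains both conserved and highly variable stretches, and 944 ten-residue peptides from a protein of about 206 residues must include several variants per position. Their frequencies should run from rare to present in most sequences. Close neighbours will swap places, especially among the rarest variants, but a peptide at 2% will not be confused with one at 20%, nor one at 20% with one at 70%. Such local shuffling pulls a correlation across 944 peptides only slightly towards zero.

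An unrepresentative database would matter if it broadly reversed which variants are common. Here the sequences are independent and come from the same subtype that infects the donors. Regional and temporal differences can shift particular escape variants, but common subtype B peptides generally remain common and rare ones remain rare.

The calculated coefficient should therefore be close to the true one for these donors, with the same sign and at most a small loss of magnitude from estimating the frequencies. Score responses against the medium controls, and use average ranks for ties, since many peptides will have no responders. A positive coefficient can then be read as showing that more common Nef peptides are recognized by more of these 26 people.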